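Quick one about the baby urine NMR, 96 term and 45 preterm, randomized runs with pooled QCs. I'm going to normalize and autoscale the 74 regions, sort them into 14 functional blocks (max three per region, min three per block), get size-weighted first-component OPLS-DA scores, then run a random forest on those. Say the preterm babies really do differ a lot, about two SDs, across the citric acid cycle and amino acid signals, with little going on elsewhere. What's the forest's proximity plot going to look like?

Forest proximity measures how often two infants land in the same terminal leaf, so it responds to whichever block scores support useful splits. A shift of two standard deviations across several related regions should make the citric acid cycle and amino acid blocks strong classifiers.

The grouping could conceivably impose its own geometry. However, multiplying a block score by a size weight leaves its ordering, and hence the tree's partitions, unchanged. Overlap lets the same signal appear in several blocks, which can spread importance to neighbouring pathways, but is unlikely to hide or manufacture a contrast this large.

The more relevant concern is that OPLS-DA has already seen the labels. With no true difference, chance shifts of roughly 0.2 standard deviations per region would be combined favourably, giving partly separated, overlapping clouds and optimistic out-of-bag accuracy. The stipulated shifts are about ten times larger and should dominate. Permuting labels through the whole pipeline would show that background.

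The plot should show two well-separated groups, term and preterm, divided mainly along the first axis, often as tight clumps or arms with a few intermediate infants. That split will reflect the real citric acid cycle and amino acid differences, although its exact width is not an effect size.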